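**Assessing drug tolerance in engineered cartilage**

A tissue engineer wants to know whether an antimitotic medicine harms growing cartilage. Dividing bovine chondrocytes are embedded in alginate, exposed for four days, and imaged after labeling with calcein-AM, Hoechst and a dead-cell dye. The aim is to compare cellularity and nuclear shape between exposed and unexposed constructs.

The unit to count is the cell body. Disturbing mitosis can fragment nuclei, and some compounds leave cells with neither Hoechst signal nor dead-cell labeling. A nuclear tally would mistake these cells for lost tissue.

Segment calcein bodies independently of DNA, include dead cells, and list inseparable clusters separately. Classify each cell's nucleus as intact, fragmented or undetectable, and present those fractions of all cells alongside nuclear shape. Whether chondrocytes lose the signal is uncertain, so inspect a pilot. Nuclear counting suffices if nearly every body contains one nucleus under every treatment.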